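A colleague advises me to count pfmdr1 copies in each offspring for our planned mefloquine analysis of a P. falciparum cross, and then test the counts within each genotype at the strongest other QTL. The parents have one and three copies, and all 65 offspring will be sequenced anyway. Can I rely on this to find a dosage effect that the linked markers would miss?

It won't guarantee detection, but do it. For plasmepsin II/III and piperaquine, where offspring often lack the parent's full count, it uncovers associations that scans miss, although only in some combinations of assay and background. That doesn't establish similar instability at pfmdr1, but your reads make counting cheap. Divide each offspring's amplicon-wide genomic depth by its single-copy flanking depth, and plot the ratios by haplotype. If each haplotype keeps its parental count, the markers will serve. If counts vary, use them to estimate a slope and confidence interval within each genotype at your other QTL.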